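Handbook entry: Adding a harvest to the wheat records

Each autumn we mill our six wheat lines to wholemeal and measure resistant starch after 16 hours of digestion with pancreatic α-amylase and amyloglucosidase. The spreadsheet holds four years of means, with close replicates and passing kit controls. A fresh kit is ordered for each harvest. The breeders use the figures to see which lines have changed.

Changing the α-amylase lot alone can double a wholemeal result while kit controls and purified starch barely move. Evidence is limited, so check your own lots.

1. Record the lot and reserve enough, because matching labelled activities do not guarantee matching results.
2. Assay retained and new grain together, identically milled, with three or more biological replicates on a dry-weight basis. This separates harvest from lot.
3. Include stored normal and high-amylose wholemeals in every run, because kit controls can miss the shift.
4. Before switching, test both lots on identical flours over several runs, keeping other reagents fixed. For each flour, average ln(new/old) across runs, then exponentiate the mean and its confidence limits.
5. Apply a common correction only if these factors agree, because flours can shift unequally. Otherwise, or if the old lot is gone, reassay together.
6. Confirm fold differences with a second lot, because even side-by-side ratios can change. Report disagreeing lots separately and claim only what both support.
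7. Investigate discrepancies using starch purified from the same grain. Agreement there implicates the flour matrix, but does not supply a replacement flour value.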